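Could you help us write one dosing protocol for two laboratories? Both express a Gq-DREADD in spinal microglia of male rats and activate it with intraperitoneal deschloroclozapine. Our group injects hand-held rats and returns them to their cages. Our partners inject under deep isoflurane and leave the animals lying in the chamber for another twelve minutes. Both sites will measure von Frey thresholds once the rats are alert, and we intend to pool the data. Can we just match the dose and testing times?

You need to match the animals' state at dosing too. With spinal astrocyte Gq-DREADDs and clozapine-N-oxide, male rats dosed awake become mechanically hypersensitive, while those left untouched under brief, deep isoflurane do not, even after full recovery. Microglia and deschloroclozapine might share that vulnerability. If your partners want to keep isoflurane, run a small pilot at one site, dosing DREADD and control-vector rats each way and comparing von Frey changes from baseline at about 1.5 and 4.5 hours. Unless an effect survives their procedure, specify awake dosing and free movement at both sites.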